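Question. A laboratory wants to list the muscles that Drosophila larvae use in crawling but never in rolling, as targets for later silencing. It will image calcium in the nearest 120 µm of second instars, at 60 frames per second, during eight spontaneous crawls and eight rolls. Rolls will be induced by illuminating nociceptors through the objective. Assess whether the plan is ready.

Model answer. A claim of "never" needs coverage of the whole behaviour, yet this plan watches one side and stimulates from that same side. If the stimulus orients the animal, some stages may seldom face the lens.

Larvae roll toward nociceptive input, and about 80% of rolls induced this way show contraction into the C-bend, probably because nearer nociceptors are activated more. Eight rolls could easily include no relaxing view. Transverse muscles, which look silent in contracting views but reportedly brighten in relaxing ones, could be wrongly listed as specific to crawling.

The plan is not ready, since its trigger seems to restrict the phase observed. For eight relaxing views, the laboratory should allow about 48 rolls, or activate the downstream Goro command neurons, which give both views. It should analyse the views separately, score activity as brightening with shortening, and list a muscle only if activity is undetected in both.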